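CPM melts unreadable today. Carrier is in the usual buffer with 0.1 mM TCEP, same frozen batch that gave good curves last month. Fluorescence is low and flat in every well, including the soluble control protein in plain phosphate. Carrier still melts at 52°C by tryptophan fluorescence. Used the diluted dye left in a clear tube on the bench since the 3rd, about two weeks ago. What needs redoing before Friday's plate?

Only the diluted dye should need replacing. Two weeks on the bench has very likely ruined it, as CPM is light sensitive and its maleimide hydrolyses in water. The failed soluble control points to something common to every well, while the 52°C tryptophan melt says your carrier is still folded. There is no reason to repurify or change a buffer that worked last month.

Before Friday, I would do the following.

1. Discard the bench dilution and thaw a protected stock aliquot. If the stock's history is doubtful, dissolve new powder at 5 mg/mL in anhydrous DMSO and freeze single-use aliquots in the dark at -80°C. Let them warm before opening to keep condensation out.

2. Make the working dilution just before use, in a tube wrapped in foil. Follow last month's recipe, or dilute to 0.1 mg/mL in assay buffer and use 5 µL per 50 µL reaction.

3. Run a few test wells containing carrier, soluble control and each buffer with dye alone, using your usual protein amounts, incubation and ramp. Both proteins should give a clear rise over their blanks. Compare the carrier with last month's CPM value, since the two methods need not give identical melting temperatures.

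4. If the wells are still flat, add about 100 µM fresh cysteine to dye in buffer at pH 7 to 7.5, which should become strongly fluorescent within minutes. If it stays dim, check the gain and optical channel against last month's run, as CPM excites near 385 nm and emits near 470 nm. Correct settings with no signal mean you need a new dye stock. If it is bright, check the protein concentrations and dye additions in your test wells.

Once the curves return, go ahead on Friday with another dilution made that day, and include any samples you needed from today's plate. Repeat any other runs that used the ageing dilution too, even if their curves looked passable.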